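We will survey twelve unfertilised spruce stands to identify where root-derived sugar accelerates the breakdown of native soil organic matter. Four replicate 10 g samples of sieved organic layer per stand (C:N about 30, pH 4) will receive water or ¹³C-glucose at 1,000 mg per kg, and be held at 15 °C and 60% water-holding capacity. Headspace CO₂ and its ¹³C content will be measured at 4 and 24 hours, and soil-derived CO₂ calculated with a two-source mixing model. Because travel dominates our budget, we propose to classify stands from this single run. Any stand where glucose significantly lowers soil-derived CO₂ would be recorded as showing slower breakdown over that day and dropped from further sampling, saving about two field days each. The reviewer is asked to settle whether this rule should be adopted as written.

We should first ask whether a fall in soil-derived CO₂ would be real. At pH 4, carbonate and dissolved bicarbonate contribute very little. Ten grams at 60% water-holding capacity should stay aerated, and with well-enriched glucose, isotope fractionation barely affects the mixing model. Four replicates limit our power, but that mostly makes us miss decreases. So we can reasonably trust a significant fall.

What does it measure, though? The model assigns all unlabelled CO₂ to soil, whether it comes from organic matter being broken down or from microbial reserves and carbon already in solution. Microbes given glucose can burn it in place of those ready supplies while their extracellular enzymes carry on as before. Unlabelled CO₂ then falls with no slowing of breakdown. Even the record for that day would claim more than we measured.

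We need a measurement that would distinguish two stands with the same dip, one where breakdown slowed and one where it continued or accelerated while cells burned glucose. Sampling the headspace for longer still reports only what the cells respire. The two stands should differ, however, in how much native nitrogen they release, and our sugar adds none to confuse that comparison. Since uptake can hide the release, we have to measure gross mineralisation by ¹⁵N pool dilution.

I am confident that we should not adopt the rule as written. On the same visit, we should collect enough soil for three extraction jars alongside every glucose and water jar. Each gets its matching treatment plus about 3 mg of nitrogen per kg as 99 atom% ¹⁵N ammonium, a small addition so that we do not fertilise away the response. Extracting at 0, 4 and 24 hours gives us ammonium amounts and enrichments over the same intervals as the gas readings. We should first check on one soil that ammonium stays measurable at this glucose dose.

Only stands where both rates fall relative to water should be recorded as slower and dropped. Where nitrogen release holds steady or rises, the CO₂ dip does not establish slower breakdown, and we should keep sampling.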